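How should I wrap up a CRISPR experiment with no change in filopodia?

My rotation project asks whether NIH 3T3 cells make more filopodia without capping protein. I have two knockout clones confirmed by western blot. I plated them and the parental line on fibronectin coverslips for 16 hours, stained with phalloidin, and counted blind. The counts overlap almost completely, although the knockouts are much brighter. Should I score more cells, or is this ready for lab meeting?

**Best answer:** Change what the cells are sitting on before you count any more. On fibronectin, fibroblasts missing capping protein can pile up stress fibers and focal adhesions with no gain in filopodia, yet produce plenty on less adhesive surfaces. Scoring more of your current slides could just make a false negative more precise.

1. Set up three kinds of coverslip. Your main tests are untreated glass and poly-L-lysine (try 0.01% for 30 minutes, then rinse with water). Your sticky reference is fibronectin at 20 µg/mL for one hour.
2. Put both clones and the parental line sparsely on each kind. Normal cells respond to coatings too, so you cannot share one control among them. Use the same serum concentration throughout.
3. Try fixing at 3, 6 and 18 hours. Pick the first time when every line has attached and the parental cells have finished spreading. Waiting longer lets secreted matrix accumulate on the glass.
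4. Add prewarmed 4% paraformaldehyde for 20 minutes. Go gently, because the knockouts may barely be holding on.
5. Stain with phalloidin and project confocal stacks so that you catch filopodia above the glass. Set exposure on your bright knockouts to avoid saturation.
6. Record number per cell and edge-to-tip length. Take knockout minus parental for each surface, and see whether the gap widens as adhesion weakens.
7. Stain for vinculin as well. Big adhesions and dense stress fibers in cells with few filopodia suggest masking.
8. Film cells on glass and poly-L-lysine. Filopodia grow outward, whereas retraction fibers are left behind as an edge withdraws.

The poly-L-lysine recipe and those times are only starting points, and I can't tell you how large an increase to expect. The suggested mechanism, that spreading tightens the membrane too much for protrusion, is also unproven. For now, tell your lab that you see no increase on fibronectin.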